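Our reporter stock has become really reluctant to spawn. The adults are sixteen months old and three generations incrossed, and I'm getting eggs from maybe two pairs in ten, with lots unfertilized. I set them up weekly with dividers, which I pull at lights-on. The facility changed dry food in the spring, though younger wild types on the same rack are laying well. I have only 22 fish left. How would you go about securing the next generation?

I'd outcross to those young wild types this week. Age plus inbreeding is the likeliest problem, and a vigorous partner improves your odds now while restoring diversity in the offspring. The food is a weak suspect, given how well their neighbors lay.

1. Set up both directions, using proven wild types about 4 to 10 months old. Reporter males with young females are your best bet, since males usually stay fertile longer. Record eggs laid and fertilization for each cross to see which sex is failing, and keep successful fish identifiable.
2. Condition those that fail. Give them two weeks off with daily brine shrimp or other live food, then try every 10 to 14 days. Use shallow water, a tilted insert and a plastic plant, with two females per male, and leave them together until midday.
3. Raise 50 to 60 carriers from as many parents as possible, ideally at least five. Check reporter expression in each family, including induction if relevant. The carriers will be heterozygous, so they may be dimmer than your incrossed stock.
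4. Move to IVF if two or three rounds fail, or sooner if fish start declining. Strip sperm from anesthetized reporter males and use eggs from young wild-type females just after lights-on. Good eggs are yellowish and translucent, whereas white or watery ones aren't worth using. If stripping yields little, dissected testes from one male are the fallback.
5. Freeze sperm from several males if your facility can, and ask now whether the originating lab or a stock center holds the line.

Have any thin or curved fish checked by your veterinarian, since chronic infection also reduces fertility. Keep the healthy adults until their offspring have bred and transmitted the reporter. From then on, start replacements at 9 to 12 months and maintain the line by outcrossing, saving incrosses for experiments.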